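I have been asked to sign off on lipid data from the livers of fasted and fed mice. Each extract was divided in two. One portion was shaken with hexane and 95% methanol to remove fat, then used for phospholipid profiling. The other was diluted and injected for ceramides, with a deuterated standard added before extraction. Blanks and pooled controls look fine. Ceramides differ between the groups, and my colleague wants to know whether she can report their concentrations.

A hasty review would blame the cleanup for distorting these ceramide values and order a needless rerun. I do worry when ceramides are measured in the methanol layer of a 2:1 hexane/methanol partition, because 5% water can cost more than half the signal obtained with dry methanol. Here, though, the ceramide portion never met hexane. Only the phospholipid portion did, and the major phospholipids stay in methanol at that water content. I will calculate ceramide concentrations against the deuterated standard as usual, compare the groups, and tell her to report them.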